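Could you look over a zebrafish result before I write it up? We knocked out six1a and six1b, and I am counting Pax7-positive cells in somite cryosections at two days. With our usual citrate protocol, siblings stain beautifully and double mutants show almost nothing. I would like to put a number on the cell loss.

You deleted likely regulators of the very protein you count by. Surviving cells could be too dim to score, however good the siblings look.

Tune detection on adjacent mutant sections containing muscle. Compare citrate, acetone (10 minutes at −20°C, then 10 minutes of air-drying before blocking), and both, alongside no-primary controls. Acetone has only limited support from mouse tissue, so it may not help in fish. Recount both genotypes with whichever best reveals specific mutant nuclei. Trust empty somites only once that protocol detects these cells in mutants elsewhere or earlier.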